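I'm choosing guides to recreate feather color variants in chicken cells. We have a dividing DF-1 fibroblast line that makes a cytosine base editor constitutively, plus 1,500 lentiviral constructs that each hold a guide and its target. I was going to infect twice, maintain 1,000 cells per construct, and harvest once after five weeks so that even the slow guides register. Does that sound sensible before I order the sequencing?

Move your main collection to days 10, 14 and 17, and add days 3, 6, 21 and 27 to confirm where editing is steady. Five weeks gives slow guides more time, but it also gives cells with little editor activity time to crowd out the edited ones. After roughly three weeks you may see less editing and poorer agreement between infections. Your 1,000 cells per construct guard against chance losses and do nothing about a growth advantage.

Using guides with 100 or more reads throughout, graph average C-to-T conversion at positions 4–8 over time. Pick successive harvests close to the top that agree with each other and across infections. For every guide and position, add up their edited reads and divide by their combined total reads, keeping the infections apart until you have checked that they match. Pooling gives your slow guides more reads without the long wait. Finally, divide by each guide's correctly paired fraction from an early sample to account for recombination.

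These dates are borrowed from one human cell line, and toxicity is only the suspected cause. If your chicken cells hold their editing and agreement longer, use those later harvests as well.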